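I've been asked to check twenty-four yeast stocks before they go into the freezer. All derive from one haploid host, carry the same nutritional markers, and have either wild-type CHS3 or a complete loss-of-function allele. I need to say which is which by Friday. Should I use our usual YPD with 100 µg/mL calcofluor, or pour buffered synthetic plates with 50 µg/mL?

A single customary dose will decide everything, which makes me pause, because weak responders can pass for nonresponders. Neurons can seem blind to stripes of a guidance protein and yet collect on more concentrated ones.

With calcofluor, that trouble requires a modest chitin difference. Partial suppressors of chs6Δ can hide on YPD at 50 µg/mL, while 100 µg/mL can inhibit trafficking mutants regardless of chitin gain. Those searches call for buffered synthetic medium.

But I'm comparing working and dead CHS3 in one host. That is a large difference, for which the higher dose on YPD is a sound test. I'll use our usual plates, spot tenfold dilutions beside known examples of both alleles, and incubate at 30°C. After two to three days, I'll record inhibited stocks as wild type and resistant ones as mutant.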